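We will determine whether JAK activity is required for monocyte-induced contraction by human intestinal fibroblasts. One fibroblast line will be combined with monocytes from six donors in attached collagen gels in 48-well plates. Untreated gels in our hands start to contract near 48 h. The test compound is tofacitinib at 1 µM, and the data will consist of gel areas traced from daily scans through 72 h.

Final gel area depends on when an inhibitor arrives as well as on what it inhibits. Tofacitinib can appear inactive when supplied at casting despite blocking most contraction when supplied a day later, whereas TGF-β receptor inhibition needs the early start.

**Groups.** Each donor will contribute triplicates receiving vehicle or tofacitinib at 0 h, 24 h or both. Additions will be vehicle-matched and made into existing medium.

**Primary contrast.** We will compare the 24 h-only group with vehicle. Contraction equals 100 × (uncontracted area − 72 h area) / uncontracted area. We will average triplicates and report the mean within-donor difference with its confidence interval.

**Secondary contrasts.** The early and twice-dosed groups will help separate waning drug activity from consequences of early exposure. Neither can rule out JAK involvement.

**Validity.** Vehicle gels must be uncontracted at 24 h, fibroblast-only gels must stay uncontracted, and 5 µM SB-505124 at 0 h must inhibit. A negative finding requires phospho-STAT3 suppression in parallel gels.

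**Limits.** The schedule rests on sparse evidence, so conclusions will apply only to the times, concentration and fibroblast line tested.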